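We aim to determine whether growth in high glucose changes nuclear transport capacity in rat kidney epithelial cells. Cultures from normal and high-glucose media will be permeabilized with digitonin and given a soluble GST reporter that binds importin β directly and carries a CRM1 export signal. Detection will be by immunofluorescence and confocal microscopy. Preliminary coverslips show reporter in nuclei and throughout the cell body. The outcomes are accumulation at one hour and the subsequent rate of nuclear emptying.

**Rationale.** Reporter adsorbed to residual cytoplasm can persist through washing. In conventional detergent-free buffer, a glucose-induced change in that binding could be misread as altered transport. All transport mixes will therefore contain 0.01% Triton X-100, subject to validation. This level can suppress adsorption slightly better than 1% BSA while nuclei continue to accumulate cargo and keep antibodies out. Anticipated leakage alone will not justify removing it.

**Validation.** The benefit has not been quantified and may not carry over to rat cells. For both growth conditions, we will compare no blocker, 1% BSA and 0.01% Triton using matched processing and acquisition. After the longest planned incubation, nuclei must remain negative for PARP when stained without a permeabilization step, while a 0.25% Triton control must stain. Because this establishes a barrier only at about 150 kDa, a dextran close to the reporter's size must also be excluded. Import must depend on receptor and energy, and loaded nuclei must hold their reporter when export factors are withheld.

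**Decision rule.** Both groups will use the buffer with the least cytoplasmic staining that meets these criteria. If Triton causes leakage, we will lower its concentration and retest, or adopt BSA at 10 mg/mL. The customary 1 mg/mL will not be treated as equivalent. Warmer or longer reactions will require fresh validation.

**Procedure.**

1. Cells will be permeabilized with digitonin and washed, and Triton will be diluted from a 1% working stock.
2. The import mix will contain 1 µM reporter, 1 µM importin β1, 1 µM NTF2, 2 µM Ran, an energy-regenerating system and 0.01% Triton, without leptomycin B.
3. After 60 minutes at room temperature, import coverslips will be washed and fixed.
4. Export coverslips will be washed unfixed, transferred to 0.1 µM CRM1, 1 µM Ran, 1 µM RanBP1, energy and 0.01% Triton, and fixed in a timed series.

**Analysis.** We will measure at least 30 cells per condition and time point. Import will be expressed as nuclear divided by cytoplasmic intensity. Export will be followed as the decline in nuclear reporter divided by DNA stain intensity. Independent cultures will serve as replicates.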